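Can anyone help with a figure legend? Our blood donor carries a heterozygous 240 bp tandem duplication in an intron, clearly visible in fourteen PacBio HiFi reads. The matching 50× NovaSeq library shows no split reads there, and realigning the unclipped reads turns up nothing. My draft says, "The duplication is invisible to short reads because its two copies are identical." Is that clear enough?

It is clear, but unproven. Most unsupported duplications have distinctive junctions that few Illumina reads cross accurately.

Build a clean consensus from those fourteen reads. Score each read-length window spanning its junction against the plain reference and the reference with only your duplication added. Next, map the NovaSeq reads to the consensus and count flawless crossings, which ordinary depth won't reveal. If at least half the windows favor the duplication but fewer than five reads qualify, write "distinctive but apparently poorly sequenced." Blame sequence identity only if under 30% favor it.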